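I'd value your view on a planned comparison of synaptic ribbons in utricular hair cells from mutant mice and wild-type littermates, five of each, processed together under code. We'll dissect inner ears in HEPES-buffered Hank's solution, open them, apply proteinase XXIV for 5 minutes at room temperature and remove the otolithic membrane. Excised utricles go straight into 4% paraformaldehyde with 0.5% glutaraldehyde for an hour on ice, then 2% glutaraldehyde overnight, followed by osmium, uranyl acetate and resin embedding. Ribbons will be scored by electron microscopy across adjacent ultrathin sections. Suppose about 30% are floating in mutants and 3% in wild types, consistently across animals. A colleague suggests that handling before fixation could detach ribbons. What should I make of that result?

Your colleague's concern turns on whether this preparation suits the tissue. Immersion fixation works best on thin, accessible material that stays healthy until the aldehyde arrives. An exposed mouse utricle fits that description well. Brief proteinase treatment loosens the extracellular otolithic membrane, whereas ribbons are anchored inside the cell at its basolateral surface, beyond the enzyme's reach in intact cells. Peeling mainly stresses the hair bundles.

Handling could still dislodge an occasional ribbon, but the littermates limit how much. Even if every floating wild-type ribbon were an artefact, that would account for about 3 percentage points, against a gap of 27. To explain your result, the same treatment would have to detach about ten times as many in mutants, consistently. Weakened anchors might be more sensitive, but that would itself be an attachment defect. General cell fragility is less likely, and should show as swollen mitochondria or broken membranes in the same micrographs.

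The scoring also relies on seeing a ribbon's attachment, which a single section can miss. Following ribbons through adjacent sections addresses that, and leaves little room for a tenfold difference caused by section plane.

I would read the result as a real defect in ribbon anchoring in the mutants, with handling an unlikely explanation for the difference. The 30% describes tissue prepared this way and may not be the exact fraction in the living animal, but the comparison stands and I would keep your protocol.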